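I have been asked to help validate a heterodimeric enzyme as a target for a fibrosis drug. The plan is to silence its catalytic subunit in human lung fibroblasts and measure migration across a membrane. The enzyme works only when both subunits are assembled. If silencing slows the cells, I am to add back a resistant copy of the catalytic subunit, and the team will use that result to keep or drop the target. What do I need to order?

I need a plasmid for the partner as well. In embryonic mouse cortex, ADAT3 knockdown causes an on-target migration defect that ADAT3 alone cannot reverse, although ADAT3 plus ADAT2 does. Our enzyme might behave similarly, and a lone add-back would then cost us a valid target. I will compare knockdown plus empty vector, each subunit and both against a non-targeting control, and test the partner and pair without knockdown. If the catalytic subunit suffices, I will use that rescue. Otherwise, I will withhold any off-target verdict until I have assessed the pair.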